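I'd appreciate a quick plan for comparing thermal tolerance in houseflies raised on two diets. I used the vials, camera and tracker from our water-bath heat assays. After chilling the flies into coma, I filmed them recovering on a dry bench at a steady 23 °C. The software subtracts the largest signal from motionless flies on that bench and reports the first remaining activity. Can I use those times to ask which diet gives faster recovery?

These times arise when a motionless fly stirs and its signal first exceeds the background. Trackers can overstate tolerance when they seek the last movement in warming water with a threshold borrowed from static assays, probably because artifacts register after coma. You are recording first movement in dry, steady conditions, with noise measured in those same conditions, so that problem does not apply.

Go ahead with your exported times. Subtract the time each fly left the cold from its first movement time, and compare the diets, allowing for recording batch.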